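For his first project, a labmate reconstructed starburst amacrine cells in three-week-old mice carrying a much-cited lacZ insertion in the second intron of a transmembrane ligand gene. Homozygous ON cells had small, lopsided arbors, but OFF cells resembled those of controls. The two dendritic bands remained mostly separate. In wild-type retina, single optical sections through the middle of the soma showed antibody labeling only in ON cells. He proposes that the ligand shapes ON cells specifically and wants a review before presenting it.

The cassette sits in an intron, which leaves the coding exons available. Transcripts spliced around it could provide enough ligand to protect OFF cells and keep the bands apart, even while ON cells fail. For now, he can say that he detected no OFF defect with this allele. Testing necessity takes a verified germline deletion, which I would prioritize over further tracing.

1. Obtain a floxed allele that disrupts the coding sequence early, and mate carrier males with Sox2-Cre females.
2. Select offspring with the deletion. Backcross for roughly five generations to lose Cre and match the insertion line's background.
3. Intercross heterozygotes. If viability is normal, 40 pups give about a 90% chance of at least six nulls and six wild types.
4. Verify that the ligand is absent by western blot with a validated antibody.
5. Measure ON area, OFF area and band separation in both lines at three weeks, analyzing heterozygotes separately. Unequal ages could masquerade as a difference between alleles.
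6. Test insertion homozygotes for correctly spliced transcript and full-length ligand, since residual function is so far only a possibility.

If OFF arbors shrink in the deletion, the requirement is shared. If the alleles agree on every measure, his line is adequate and his interpretation stands.

The antibody result cannot settle the matter, because a plane through the middle of the soma can miss protein concentrated near the dendrites. He should collect stacks through entire OFF cells at several developmental ages using a tagged allele, or examine single-cell sequencing across those ages.

If he later asks which cells supply the ligand, he should pair the floxed allele with the deletion and use deletion heterozygotes as the baseline. He should remove the gene from candidate populations individually and jointly, then compare severity with the null, because neighboring cells may raise their expression to compensate.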